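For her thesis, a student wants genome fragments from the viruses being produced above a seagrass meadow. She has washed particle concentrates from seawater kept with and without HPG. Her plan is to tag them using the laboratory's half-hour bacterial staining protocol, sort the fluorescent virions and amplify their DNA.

**Why might her plan miss new viruses?** Virions lie near the sorter's detection limit, so labeling sufficient for bacteria may leave them indistinguishable from noise.

**What should she start with?** She should click for six hours, sealed and dark at room temperature, in argon-purged 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mm ascorbate and 25 mM aminoguanidine. This can brighten particles and reduce background while leaving DNA amplifiable.

**Is six hours always necessary?** No, and evidence is limited. She can keep 30 minutes if a split sample shows adequate separation from time-matched no-HPG controls.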